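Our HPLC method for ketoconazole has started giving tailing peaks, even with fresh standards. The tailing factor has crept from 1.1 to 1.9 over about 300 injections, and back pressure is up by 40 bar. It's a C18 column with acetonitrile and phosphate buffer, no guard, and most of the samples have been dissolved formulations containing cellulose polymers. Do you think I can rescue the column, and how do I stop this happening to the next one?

Possibly. Rising pressure with tailing suggests cellulose polymer has fouled the inlet. Disconnect the detector, reverse the column if the manufacturer allows, and flush at half flow with about 20 column volumes each of 90:10 water/acetonitrile, 50:50, then neat acetonitrile. Return through 50:50 before reintroducing buffer. Keep the aqueous wash at room temperature, since HPMC and HPC dissolve worse hot.

If a standard still tails above your limit, replace the column, as it probably has a void or damaged bonded phase.

For the next one, fit a guard and change it when tailing starts creeping up. Remove polymer beforehand by precipitating it with a suitable solvent and centrifuging, checking ketoconazole recovery, or use solid phase extraction. Filtering alone won't remove dissolved polymer. Finish each sequence with a buffer-free wash.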